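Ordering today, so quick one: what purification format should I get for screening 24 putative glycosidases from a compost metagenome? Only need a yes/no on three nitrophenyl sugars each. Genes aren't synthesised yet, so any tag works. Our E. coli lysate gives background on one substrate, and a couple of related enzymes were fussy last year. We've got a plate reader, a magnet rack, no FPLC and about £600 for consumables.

Get Strep-Tactin XT magnetic beads and order the genes with a Twin-Strep tag. They usually give cleaner protein than nickel, which matters with your lysate background, and biotin elution avoids imidazole, which inhibits some glycosidases. A small-scale screen should fit £600, but check the price for about 3 ml of 5% suspension.

1. Order the genes in a T7 vector with a C-terminal tag, removing predicted signal peptides. Include a known active glycosidase and an empty-vector control.

2. Grow 5 to 10 ml of each, inducing overnight at 18°C with 0.2 mM IPTG.

3. Use about 50 µl of bead suspension per cleared lysate, wash three times and elute in 100 µl of 50 mM biotin. Make your own phosphate or HEPES buffers at pH 8, because the standard ones contain Tris and EDTA, which can also inhibit.

4. Assay 10 µl the same day with 1 mM substrate at pH 5.5 and 7. Stop with sodium carbonate after an hour at 37°C and read at 405 nm, repeating negatives overnight.

Check negatives on a gel before scoring them, and retry insoluble ones as MBP fusions. A fussy enzyme may lose activity on elution, so retry soluble negatives directly on freshly loaded, washed beads beside empty-vector beads. Keep them suspended during the reaction and remove them with the magnet before reading.

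If the quote is too high, His tags with magnetic nickel beads are the cheaper choice, provided you desalt the eluates or assay on beads rinsed free of imidazole.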